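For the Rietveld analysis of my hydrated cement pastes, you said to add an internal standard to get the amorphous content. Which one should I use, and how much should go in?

Use corundum (α-alumina) at 20 wt% of the mixture, so 0.400 g with 1.600 g of dried paste. It is inert, absent from ordinary cements, and has manageable peak overlaps. Choose a pure, well-calcined powder with particles of a few microns. Check its crystallinity once against a certified standard such as NIST SRM 676a, if you can get some, because any amorphous material in it biases your result.

Stop hydration by isopropanol exchange and dry gently, below 40 °C, to protect ettringite and the AFm phases. Grind the paste first, weigh both powders to 1 mg or better, then blend by hand in an agate mortar with a little isopropanol for five to ten minutes. Back-load the holder to limit preferred orientation of portlandite, and scan promptly to avoid carbonation.

Most software calculates the amorphous content once you enter the addition. By hand, the fraction in the original paste is (1 − W/R)/(1 − W), where W is the weighed fraction of standard and R is its refined fraction. If 0.20 refines to 0.40, the paste is 62.5% amorphous. That includes C-S-H, any slag or fly ash glass, and crystalline phases you haven't modelled.

Rutile at 10 to 20 wt% is a good alternative if your blend already contains corundum, though check it for anatase. Zincite gives strong peaks at just 10 wt%, which helps with minor phases, but keep it out of fresh paste because it retards hydration. For wet slices or in situ work, use an external standard with the G-factor method, which avoids mixing and drying altogether.

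Prepare one sample three times before starting the series. Agreement within two or three percentage points is reasonable, and worse usually means poor mixing. Keep some unspiked powder for TGA as well, since you'll need the bound water to compare ages per 100 g of anhydrous cement.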